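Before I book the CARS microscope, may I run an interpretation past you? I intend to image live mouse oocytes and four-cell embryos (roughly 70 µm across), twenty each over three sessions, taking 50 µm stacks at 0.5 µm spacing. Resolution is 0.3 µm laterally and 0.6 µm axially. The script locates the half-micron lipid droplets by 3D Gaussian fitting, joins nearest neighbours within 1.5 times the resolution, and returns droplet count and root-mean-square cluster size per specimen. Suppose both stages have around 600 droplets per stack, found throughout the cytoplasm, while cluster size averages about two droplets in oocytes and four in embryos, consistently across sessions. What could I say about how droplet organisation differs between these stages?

If this comparison misled you despite consistent sessions, the cause would have to be something that travels with stage. Poorer detection deep inside the embryos is one candidate, but similar counts throughout the cytoplasm argue against it, and missed droplets would tend to break clusters up. Crowding is also too weak. Six hundred droplets in roughly 150,000 µm³, with a linking volume below 1 µm³, gives each well under a 1% chance of a random neighbour, so modest differences in cytoplasmic volume couldn't produce your result.

The step that repetition can't check is the joining rule. Its reach is 0.45 µm laterally and 0.9 µm axially, while touching half-micron droplets have centres 0.5 µm apart. It will therefore join steeply tilted pairs but miss some lying side by side, understating cluster size at both stages. That preserves the direction of the comparison if droplets are about the same size in both, as you describe. However, embryo droplets that were systematically 10 to 20% smaller would link more readily. You can check this on the same stacks by comparing fitted widths and rerunning with a lateral cutoff of 0.6 to 0.8 µm.

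I would book the microscope. With those results, you could say that a similar number of detectable droplets is more clustered in four-cell embryos, with root-mean-square cluster size roughly doubling under your linking rule. That fits redistribution into groups without extensive fusion, which would lower the count. Treat two and four as comparative indices, since they depend on the cutoff and give extra weight to large clusters, and show the size distributions alongside them. The counts apply to the 50 µm sampled, and don't by themselves establish equal lipid content or any change in lipid metabolism.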